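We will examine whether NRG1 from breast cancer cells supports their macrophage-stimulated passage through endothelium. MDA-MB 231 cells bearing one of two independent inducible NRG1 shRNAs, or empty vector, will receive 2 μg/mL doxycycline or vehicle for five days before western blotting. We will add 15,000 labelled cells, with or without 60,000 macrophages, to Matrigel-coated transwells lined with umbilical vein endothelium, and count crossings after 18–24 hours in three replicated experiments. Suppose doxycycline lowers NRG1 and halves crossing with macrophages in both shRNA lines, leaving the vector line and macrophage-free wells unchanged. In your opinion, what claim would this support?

The first alternative I'd weigh is that the hairpins reduce crossing by silencing something other than NRG1. For that to explain your result, two independent sequences would each need an unintended effect of similar size, appearing only when macrophages are present. That is unlikely. A shared stress from hairpin expression isn't covered by an empty vector, but cells sick or immobile enough to halve their crossing should also cross less on their own. Provided the macrophage-free counts are high enough to show a fall, their stability argues against that. An shRNA-resistant NRG1 rescue would add weight, but your interpretation doesn't depend on it.

Doxycycline itself also deserves a thought, since it can affect mitochondria and matrix metalloproteinases, which could matter for cells passing through Matrigel. However, your vector line receives the same dose and crosses normally with macrophages, so a direct drug effect on the tumour cells, macrophages or endothelium cannot reasonably account for a halving. Comparing each line with and without induction also removes fixed differences between the lines.

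I think the result would support the claim you set out to test: NRG1 expressed by MDA-MB 231 cells contributes to their macrophage-stimulated transendothelial migration in this assay, with no detectable effect on basal crossing. Report the macrophage-free baseline alongside it, because halving total crossings could remove much more than half of the macrophage-dependent increase. The remaining crossing could reflect basal migration, residual NRG1 or other signals. Which cell responds to NRG1, through which receptor, and whether this holds for intravasation in a tumour are questions for subsequent experiments.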